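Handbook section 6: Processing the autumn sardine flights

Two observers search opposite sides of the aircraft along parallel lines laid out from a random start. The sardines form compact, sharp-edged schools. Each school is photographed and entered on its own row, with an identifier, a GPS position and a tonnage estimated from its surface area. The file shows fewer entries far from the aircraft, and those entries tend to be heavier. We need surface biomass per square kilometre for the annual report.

1. Establish what one row represents, because this decides the analysis. When observers choose which neighbouring schools form a sighting, they may split patches near the line and merge them farther out. Records then thin out with distance although total schools and tonnage stay level, and a strip transect is appropriate. Here each row is one distinct school with its own position, so there is no grouping decision to vary. Proceed with ordinary distance sampling.

2. Plot school counts and tonnage in equal-width bands of perpendicular distance. This reveals recording errors and helps you choose a truncation distance w that removes the sparse tail. Read the shortage of light schools at long range as real misses.

3. Fit half-normal and hazard-rate detection functions with log school tonnage as a covariate, since heavier schools are visible from farther away. Compare them by AIC and inspect the fit near the line, where it most affects the estimate.

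4. Calculate D = Σ(b/p)/(2wL). Here b is a school's tonnage, p is its fitted detection probability averaged from the line to w, and L is total distance searched. Use kilometres for w and L. Dividing by p restores the schools that went unseen, whereas an uncorrected strip of this width would run low.

5. Bootstrap whole transects, refitting the curve each time, to obtain an interval. Schools along the same line are not independent samples.

6. Before comparing seasons, check observer, haze and sea state as detection covariates, and confirm that the conversion from area to tonnage is consistent. Otherwise a change in measurement could pass for a change in stock.

7. Label the result an index of surface biomass. The curve cannot account for schools that were too deep to see or were overlooked on the line itself.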